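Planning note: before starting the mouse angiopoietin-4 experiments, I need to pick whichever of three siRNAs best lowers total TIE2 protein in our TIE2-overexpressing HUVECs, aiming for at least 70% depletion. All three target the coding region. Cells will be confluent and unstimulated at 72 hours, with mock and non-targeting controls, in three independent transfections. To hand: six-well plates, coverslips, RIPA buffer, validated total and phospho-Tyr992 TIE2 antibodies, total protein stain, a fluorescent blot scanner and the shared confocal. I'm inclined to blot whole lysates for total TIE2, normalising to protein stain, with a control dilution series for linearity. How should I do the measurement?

Apart from TIE2 depletion, the siRNA wells could differ from the controls in transfection stress, cell number and density. The mock and non-targeting wells show the general effects of transfection, total protein normalisation corrects for the amount of material, and harvesting everything at confluence limits differences in cell contact. Contact can also redistribute TIE2, which would complicate confocal measurements, but a whole RIPA lysate pools surface and internal receptor.

Overexpression raises two other possibilities. An siRNA against an untranslated region could miss the introduced transcript, but all three target the coding region. Even if the construct were recoded, the blot would correctly report poor depletion in the cells you intend to use. The control bands will also be much brighter than successful knockdown bands, so saturation could understate the effect. Your dilution series and fluorescent detection deal with that, and show whether a band at 30% of control can be measured reliably.

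Phosphorylation could vary independently of receptor abundance, but you are reading abundance with a validated total antibody. The phospho-Tyr992 signal in unstimulated cells would reflect basal activation and would not help rank the siRNAs. The species of the angiopoietin-4 is likewise irrelevant at this stage, since no ligand is present.

Use the blot you have proposed. Lyse the six-well cultures in RIPA at 72 hours and load equal protein within the linear range, keeping each transfection's samples and controls on the same membrane. Divide the background-subtracted TIE2 signal by the lane's total protein stain, then express it relative to that transfection's non-targeting control. Take forward the siRNA with the greatest consistent depletion across the three transfections, provided it reaches 70%.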